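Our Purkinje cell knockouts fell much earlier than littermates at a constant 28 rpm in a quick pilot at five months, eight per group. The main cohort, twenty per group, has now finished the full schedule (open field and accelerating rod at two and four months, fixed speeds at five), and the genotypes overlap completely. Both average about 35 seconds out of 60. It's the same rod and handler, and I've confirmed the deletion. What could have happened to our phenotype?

My best bet is practice. Your main cohort had two rounds of rotarod before five months, whereas the pilot mice presumably met it fresh. Even a few accelerating sessions, given equally to both genotypes, may let knockouts catch up. Alternatively, a pilot of eight may have exaggerated the effect.

First compare 28 rpm alone, by sex and especially on the first trial, since averaging can bury a gap, though practice may hide it at every speed. Knockouts outperforming the pilot knockouts would suggest practice. If controls got worse, check weight and fatigue from earlier speeds.

To settle it, run untested five-month-olds, ideally 15 to 20 per genotype, blind on the exact pilot protocol. If they overlap too, the pilot was probably chance. Meanwhile, give your main cohort something unfamiliar. Try a rapidly reversing rod, or count foot slips on 12 and 6 mm beams, which often reveal what the rod misses. Report the overlap as a result in previously trained mice, with compensation not excluded.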